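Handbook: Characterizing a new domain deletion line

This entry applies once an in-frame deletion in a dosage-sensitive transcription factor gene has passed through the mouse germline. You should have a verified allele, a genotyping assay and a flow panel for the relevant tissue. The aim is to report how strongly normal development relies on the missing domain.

Comparing homozygotes with wild type is customary, but matches only gene copies. Mutant protein can rise two- to threefold and conceal part of the defect.

1. Cross deletion carriers with null carriers immediately, because deletion-over-null offspring reduce any excess. Breed homozygotes too.
2. Measure protein by intracellular flow in stage-matched cells, using a retained epitope and subtracting null background. The precedent is a single factor, so every allele needs checking.
3. Base your main comparison on the mutant closest to wild-type abundance, since a strong phenotype cannot establish normal dosage.
4. Include null heterozygotes, because one copy may undershoot.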